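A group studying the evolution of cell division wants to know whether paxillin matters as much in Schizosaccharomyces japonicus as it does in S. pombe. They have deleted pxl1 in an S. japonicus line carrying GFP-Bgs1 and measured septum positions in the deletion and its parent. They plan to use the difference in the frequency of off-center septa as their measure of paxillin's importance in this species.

Measure an untagged pair before comparing species. The tagged mutant's defect frequency equals baseline plus the deletion effect E, minus any rescue R. An already centered control has nothing to rescue, so subtracting it leaves E − R.

In S. pombe, GFP-Bgs1 partially rescues pxl1Δ, and reportedly another ring mutant, so a mild tagged phenotype probably understates Pxl1's role. Whether that carries over to S. japonicus needs testing.

Score all four strains with Calcofluor White. The untagged difference gives E, and subtracting the tagged difference from it gives R. Compare species using E.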